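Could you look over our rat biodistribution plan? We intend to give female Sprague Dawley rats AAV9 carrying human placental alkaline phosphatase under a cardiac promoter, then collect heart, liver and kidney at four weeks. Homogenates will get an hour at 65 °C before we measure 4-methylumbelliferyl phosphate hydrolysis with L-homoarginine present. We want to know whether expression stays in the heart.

Add vehicle-injected rats and assay their kidneys alongside the treated ones. In male C57BL/6 mice, kidney reads high in this assay without any vector, despite the heat and inhibitor, so a specific promoter can look leaky. Whether rat kidney does the same is unsettled, so begin with a check.

Run kidney and liver from about three untreated rats at 30 µg protein per well, with a buffer blank and placental phosphatase standards. If kidney slopes are as low as liver and the blank, handle kidney like your other organs.

At the main harvest, fix part of every kidney in paraformaldehyde. Stain with nitroblue tetrazolium and X-Phos, including vehicle kidney and a known positive tissue. Count a high kidney reading as expression only if it exceeds vehicle kidney and staining or reporter mRNA agrees.

Should both groups read similarly high with no staining, call the signal background, although weak expression remains possible. In that event, leave kidney out of the numerical comparison, give the reason and show the stains.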